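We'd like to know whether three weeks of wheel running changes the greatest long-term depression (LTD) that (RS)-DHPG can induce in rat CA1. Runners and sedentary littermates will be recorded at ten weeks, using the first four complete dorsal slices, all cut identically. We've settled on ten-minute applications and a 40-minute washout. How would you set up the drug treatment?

Most people would worry about variation along the hippocampus, but your fixed slice origin and cutting method take care of that. I'd concentrate on the word "greatest". A treatment can slide a dose-response curve sideways or change its height, and at any one dose on the rising portion those effects look alike.

Had you borrowed the customary 100 µM, runners that were simply more sensitive to DHPG would appear to have more capacity for LTD. Although that concentration almost saturates receptor assays, it delivers only half or less of maximal dorsal LTD, whose EC50 is around 120 µM. This is an empirical fact with no established explanation.

You need about 1 mM to approach the top, and 3 mM to verify it. In both groups, assign separate slices to vehicle, 10, 30, 100, 300, 1,000 and 3,000 µM. Dissolve the high doses directly in saline and check the pH, because a 10 mM aqueous stock would dilute your saline by 10% even at 1 mM. Make sure that mGlu1 and mGlu5 antagonists together prevent the high-dose effect. Then fit Hill curves and test maxima and EC50 values separately, claiming altered capacity only if both curves flatten and their plateaus differ.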